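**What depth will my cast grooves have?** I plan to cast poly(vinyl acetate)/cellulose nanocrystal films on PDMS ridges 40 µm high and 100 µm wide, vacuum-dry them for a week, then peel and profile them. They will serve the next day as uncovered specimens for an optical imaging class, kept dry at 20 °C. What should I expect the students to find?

**Best answer:** You are letting an early measurement speak for later performance, which is too optimistic if something more demanding comes between. A thawed protein, for instance, can give a steady scattering signal and still fail the stricter test of staying dissolved through centrifugation.

For this composite, the demanding step is sealing. Soaking and thermal bonding leave cast channels with only 25–50% of their depth, which is why people making enclosed devices first press the film on its mold at 90 °C for an hour.

Your specimens will never be soaked, warmed or covered, so the students will see the same stiff, dry grooves that you profile. Expect a good but slightly shallow copy of the mold, roughly 35 µm deep. Cast, dry and peel as planned.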